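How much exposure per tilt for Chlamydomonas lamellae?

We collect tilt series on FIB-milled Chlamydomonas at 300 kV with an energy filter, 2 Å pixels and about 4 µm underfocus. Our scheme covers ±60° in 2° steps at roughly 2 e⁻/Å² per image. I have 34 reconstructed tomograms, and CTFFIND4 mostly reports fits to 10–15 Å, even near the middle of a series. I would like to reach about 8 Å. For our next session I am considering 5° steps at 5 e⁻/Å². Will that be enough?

Best answer: I would try milling thinner instead. On untilted lamella images, adding dose between about 1 and 9 e⁻/Å² raises the confidence score but hardly moves the maximum fitted resolution. That limit follows local thickness, probably because a thick slab contains a range of defocus values that washes out the outer Thon rings however long you expose.

Your existing tomograms can tell you how thin to go.

1. From each series, take the image at zero tilt relative to the lamella plane. Because of the milling angle, this usually differs from stage zero.
2. Write its score and fitted resolution in separate columns.
3. Measure the local thickness in the corresponding tomogram, and plot fitted resolution against it.
4. Find the thickness at which the trend reaches 8 Å, then mill to that or collect on areas already that thin. If none of your points gets there, treat the target as an extrapolation. About 180 nm is a sensible starting ceiling for averaging, but it is not an established CTF threshold.
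5. After the next session, confirm both that the lamellae are thinner and that the fits extend further. Compare exposures only at matched thickness, and do not count a better score as finer resolution.

Pick your step size for alignment and averaging. Over ±60° you record n = 120/increment + 1 images, each receiving the total dose divided by n. I would use 3°, giving 41 images at about 3 e⁻/Å² for your current total. Finer steps help patch tracking, while per-particle tilt refinement appears to benefit from more dose per image, and 3° balances the two for ribosome-sized targets. Going to 5° would probably cost you accuracy in both alignment and template matching.

The thickness link is correlational and rests on limited evidence, so let your own plot set your expectations.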